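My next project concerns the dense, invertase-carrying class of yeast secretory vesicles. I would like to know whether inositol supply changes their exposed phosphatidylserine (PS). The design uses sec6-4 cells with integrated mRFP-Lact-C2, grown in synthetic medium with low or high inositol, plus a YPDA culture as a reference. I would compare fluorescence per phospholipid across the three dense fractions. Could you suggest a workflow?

Build it around three matched cho1Δ preparations, one per medium, because medium can change this readout without any PS being present. For low-density vesicles, the signal from PS-free cho1Δ cells is four to five times greater after growth in synthetic SD than in YPDA. It reaches some two-thirds of the SD-grown parent's, leaving only a third to lose. I can't tell you whether dense vesicles or your recipes share the effect, but these controls will.

Grow the parent and its cho1Δ derivative side by side, giving both 1 mM ethanolamine wherever the mutant requires it. Treat a parent expressing the PS-binding-deficient Lact-C2-AAA the same way. Verify survival after the temperature shift, collect equivalent fractions, and check that the parent consistently outshines cho1Δ.

Rich medium would normally be preferable, but your inositol question needs defined recipes. Where both negatives are low, compare directly. Where both are similarly high, subtract that medium's cho1Δ reading as a provisional estimate, since it adds uncertainty and relies on equal backgrounds and linear binding. Where they diverge, present both baselines.

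Attribute a difference to PS only if shifts in the controls cannot account for it.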